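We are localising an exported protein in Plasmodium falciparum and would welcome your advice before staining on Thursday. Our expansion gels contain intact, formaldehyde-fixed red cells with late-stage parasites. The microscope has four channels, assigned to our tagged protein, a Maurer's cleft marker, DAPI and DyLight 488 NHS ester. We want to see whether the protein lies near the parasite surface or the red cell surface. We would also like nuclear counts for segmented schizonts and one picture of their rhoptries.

What this dye shows in an expanded infected cell depends on the solution that carries it. In PBS with 3% BSA, it traces the red cell membrane, parasite plasma membrane and nuclear envelope. In PBS alone, it picks out rhoptries and other protein-rich bodies. Leaving out albumin as a competing amine would therefore cost you your landmarks.

After blocking, primaries and washing, cut one gel in two. For localisation and counting, add the ester at 10 µg/mL to secondaries and DAPI in 3% BSA/PBS, since the block alone will not produce outlines. For the rhoptry picture, use plain PBS on the other piece. Rock for 2.5 hours in darkness at room temperature, wash, re-expand and image at 0.2–0.3 µm intervals, noting each diluent.

For counts, subtract the BSA piece's NHS channel from its DAPI channel and threshold automatically, checking for joined, divided or hollowed nuclei.

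Experience with this stain is still limited, so confirm the outlines in single slices before doing more gels. Automated whole-cell masks would need separate validation.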